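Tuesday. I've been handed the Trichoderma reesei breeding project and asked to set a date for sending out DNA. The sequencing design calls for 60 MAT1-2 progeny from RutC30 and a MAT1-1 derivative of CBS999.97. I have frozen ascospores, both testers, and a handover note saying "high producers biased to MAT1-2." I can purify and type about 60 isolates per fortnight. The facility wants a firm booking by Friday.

My first thought was 120 isolates and four weeks. But that assumes half the survivors are MAT1-2, and RutC30 is heavily mutagenized, with rearranged chromosomes. Some spores may never grow, and picking blindly won't bring them back. For these parents I should expect about a quarter.

Does the handover note help? It only says that high producers are richer in MAT1-2 than the rest. I need the frequency across all viable progeny.

At p = 0.25, I need 60/p = 240 isolates on average. For roughly 95% assurance, I want the smallest n with np − 1.645√(np(1−p)) ≥ 59.5, which is 287. At a cautious 0.20 it is 360. That means ten to twelve weeks before DNA preparation, so I'll book for twelve plus extraction time. I'll divide by my establishment rate when counting picks.

The quarter is thinly supported, so my first 60 will double as a pilot. I'll take every germling per plate, use both testers, and recalculate from the observed fraction and its lower confidence limit while the booking can still be moved.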